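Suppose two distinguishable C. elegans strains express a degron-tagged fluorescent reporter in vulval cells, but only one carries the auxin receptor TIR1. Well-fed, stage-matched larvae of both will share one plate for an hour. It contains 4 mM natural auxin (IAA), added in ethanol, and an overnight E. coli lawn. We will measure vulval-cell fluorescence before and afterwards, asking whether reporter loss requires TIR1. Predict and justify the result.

Model answer: Gut autofluorescence can disguise depletion, but measuring only vulval cells avoids it.

The food is grown on the test compound, and a treatment that alters nourishment can be assigned effects that belong to deprivation. Similarly, retinal pigment cells in fuel-free buffer lose the nitric oxide response to red light that they show with pyruvate. This lawn may indeed be thin. At 4 mM, ethanol stocks of either IAA or naphthaleneacetic acid support less growth than the latter's aqueous potassium salt, K-NAA, for reasons unknown. A growth study would need to pilot K-NAA and IAA, which can give different phenotypes, with solvent and untagged controls.

To explain a difference here, however, the food supply must differ between strains. They share one lawn and one solvent exposure. Expect fluorescence to fall steeply with TIR1 and persist without it. Proceed unchanged, dividing each strain's background-subtracted signal by its pretreatment mean.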